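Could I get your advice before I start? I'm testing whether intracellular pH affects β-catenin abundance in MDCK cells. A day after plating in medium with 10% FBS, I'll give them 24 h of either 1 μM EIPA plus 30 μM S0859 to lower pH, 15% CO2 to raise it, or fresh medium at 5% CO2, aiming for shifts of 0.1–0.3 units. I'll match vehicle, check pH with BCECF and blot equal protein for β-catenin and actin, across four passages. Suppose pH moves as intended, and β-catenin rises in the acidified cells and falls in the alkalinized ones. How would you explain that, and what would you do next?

Let's draw two arrows from our treatments to β-catenin, one through pH and one through stress. Could we simply be killing cells? Dying cells cleave β-catenin and dismantle junctions, but we would need substantial injury to move a bulk blot, and MDCK cells should tolerate a day of these modest shifts. General toxicity also predicts losses in both arms, whereas our inhibitor arm gains protein. A quick look for detachment and cleavage fragments should suffice.

We should also remember that 15% CO2 acidifies the medium, and removing it makes intracellular pH jump. So we read BCECF under each treatment's own gas. Given confirmed shifts, two unrelated side effects happening to track pH in opposite directions is the less economical explanation.

Our best reading is that higher intracellular pH lowers β-catenin abundance, probably by speeding degradation. The phosphorylated DSGIHS motif recognized by β-TrCP contains a histidine, making it a plausible pH sensor, although abundance alone cannot establish that. Next we run a cycloheximide chase, expecting the shortest half-life at high pH, and check that mRNA is unchanged and that MG132 narrows the gap. Then we separate cytosolic from junctional protein and ask whether mutating His36 removes the pH response.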